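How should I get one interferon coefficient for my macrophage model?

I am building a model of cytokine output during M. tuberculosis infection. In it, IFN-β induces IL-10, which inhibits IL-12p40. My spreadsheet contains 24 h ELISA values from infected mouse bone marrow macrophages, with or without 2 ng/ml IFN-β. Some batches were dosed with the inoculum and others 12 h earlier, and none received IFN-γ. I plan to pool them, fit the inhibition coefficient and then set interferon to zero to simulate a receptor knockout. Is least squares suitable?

The batches dosed 12 h early probably respond in the opposite direction from the rest. IFN-β given at infection lowers IL-12p40 and TNF-α, whereas an 8–12 h head start raises them. IL-10 increases in both cases. Your model can only turn more IL-10 into less p40, so no fitting criterion will rescue it. Pooling could even return a coefficient near zero from two substantial effects.

Rebuild the analysis in this order.

1. Add columns for hours between dosing and infection and for any washout. Batches with different washout handling cannot cleanly separate early exposure from continued exposure.
2. Within each experiment and schedule, calculate y = log(treated infected concentration / matched untreated infected concentration). Do this for p40, IL-10, TNF-α and IL-1β where available.
3. Fit a separate mean y for each schedule, using independent experiments as replicates. Least squares is reasonable here. For p40, expect a negative value at 0 h and a positive one at 12 h. For IL-1β, expect a negative value that moves toward zero.
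4. Separate schedule from batch by requesting additions at 12, 8, 4, 2 and 0 h before a shared infection and harvest. Require suppression at 0 h before accepting a sign change, and use repeats to locate y = 0.
5. Constrain the IL-10 term by comparing y with and without IL-10 signaling at each schedule. Raw differences mislead because the baseline shifts upward without it.
6. Fit the knockout from actual knockout data. Zeroing your interferon term predicts extra p40, but without IFN-γ these cells make less p40, TNF-α and IL-10, and more IL-1β.

Label any priming term as empirical, since the mechanism is unknown and support for the reversal is narrow. Other doses, stimuli or cells need their own series, and your p40 output should not stand in for active IL-12p70 or disease outcome.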